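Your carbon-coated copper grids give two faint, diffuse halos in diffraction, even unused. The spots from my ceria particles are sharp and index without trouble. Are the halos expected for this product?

Yes, the halos are normal. The support film is amorphous carbon, whose short range order gives two broad rings at spacings of roughly 0.21 and 0.12 nm. Seeing them on an unused grid is expected, and they do not affect your ceria indexing, so you can keep using the grids as they are.

If you ever need a cleaner background:

- Use a smaller selected area aperture to include less bare film.
- Choose ultrathin carbon, or use lacey carbon and examine particles overhanging the holes.
- For intensity profiles, record a nearby empty area at the same settings and subtract it.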